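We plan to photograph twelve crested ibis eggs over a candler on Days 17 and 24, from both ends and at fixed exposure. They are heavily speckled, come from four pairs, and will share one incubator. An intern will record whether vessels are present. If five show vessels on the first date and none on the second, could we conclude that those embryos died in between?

Your inference would turn losing sight of something into proof that it has stopped working. That is risky whenever a sign is barely detectable to begin with, since a small, harmless change can push it out of view.

Speckling and image quality probably leave these vessels near the limit of what an intern can make out. In ibis, visible vessels also normally regress from Day 21. Five thriving embryos could therefore give exactly that result, and you might blame the incubator or abandon eggs about four days from hatching.

You couldn't conclude death, but the same pictures hold better evidence. Ask the intern to examine where the bright air cell meets the dark contents at the blunt end, beside references of the same age. An edge that is still crisp on Day 24 suggests life, with or without vessels. One that has gone from crisp to hazy suggests death, provided that the photograph itself is good. For borderline eggs, a uniformly dark shadow with a distinct edge at the pointed end supports life. Ignore its size, since decomposed yolk casts a large shadow too. These cues are fallible, so report an egg with a hazy air cell as a suspected death, and keep incubating it until an experienced colleague has candled it.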